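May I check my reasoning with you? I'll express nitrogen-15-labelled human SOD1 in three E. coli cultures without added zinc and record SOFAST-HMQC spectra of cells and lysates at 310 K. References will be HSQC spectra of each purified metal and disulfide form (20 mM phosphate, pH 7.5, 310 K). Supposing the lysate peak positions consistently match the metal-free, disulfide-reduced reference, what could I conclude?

Let's start with what we're comparing: SOFAST-HMQC for the samples and HSQC for the references. Could that difference create a false match? Peak positions reflect each amide's chemical environment, and both sequences report the same shifts. Selective excitation, rapid recycling and relaxation change intensities and linewidths, so we shouldn't compare peak heights across them. But to misidentify the state, we'd need to erase the substantial, residue-specific shifts caused by metal binding or disulfide formation, and changing the sequence won't do that.

Next, could lysis have created this form? We'd have to strip tightly bound zinc or reduce a disulfide, which is unlikely near neutral pH without added chelator or reductant. Opening cells tends to push the other way, through air and stray metals. Reduced apoprotein is also what we'd expect from overexpression in a reducing cytoplasm with little available zinc.

Finally, what can't we see? Aggregated protein gives essentially no signal, and reduced apo-SOD1 is only marginally stable at 310 K. A gel of supernatant and pellet would tell us how much is insoluble. In cells, folded-region peaks may also broaden away, so a spectrum dominated by central peaks wouldn't by itself mean complete unfolding.

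So we can conclude that the soluble, NMR-visible SOD1 in these lysates is predominantly metal-free and disulfide-reduced, and therefore probably monomeric. That is very likely its state in the cytoplasm without added zinc too, particularly if the visible in-cell peaks coincide with those of the lysate.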